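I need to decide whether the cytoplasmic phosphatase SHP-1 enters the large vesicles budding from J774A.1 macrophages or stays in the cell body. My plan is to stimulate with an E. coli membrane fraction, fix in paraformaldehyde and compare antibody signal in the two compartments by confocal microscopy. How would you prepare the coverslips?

Most people would reach for their standard permeabilization buffer, but just 0.01% SDS plus 0.004% Triton X-100 detaches these fixed vesicles, removing the compartment you want to examine.

Use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Wash gently and keep later solutions detergent-free. Your antibody may need different conditions, so compare internal signal with isotype and no-detergent controls. If it is weak, first try slightly more detergent while rechecking retention.

Many vesicles will still be lost. Score SHP-1 in those remaining, and report positive counts as minimums.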